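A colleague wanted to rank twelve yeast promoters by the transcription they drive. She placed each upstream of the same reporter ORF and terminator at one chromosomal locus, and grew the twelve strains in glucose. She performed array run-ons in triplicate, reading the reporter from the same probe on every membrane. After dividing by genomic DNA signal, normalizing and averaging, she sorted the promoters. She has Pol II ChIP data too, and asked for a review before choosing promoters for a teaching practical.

Her analysis is appropriate, and she can go ahead with the ranking.

Run-on rankings do need extra care when they compare ORFs of different lengths or probes in different positions. In yeast array data, run-on signal can fall with ORF length more steeply than Pol II ChIP signal, even after division by genomic DNA. In that situation, one fits a length curve to each standardized assay within each probe design and subtracts the difference from the run-on values.

Here, however, every promoter drives the same ORF, detected by the same probe. Whatever factor length and probe position contribute, all twelve measurements share it. A length correction would subtract one number from every log2 value and change neither the order nor the ratios.

The ordinary procedure is therefore enough:

1. Subtract local background and confirm that the reporter spots are not saturated, since saturation would hide differences among strong promoters.
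2. Divide each run-on signal by the genomic DNA signal for that spot on the same membrane. This accounts for differences in the amount of probe deposited.
3. Normalize between membranes using the endogenous genes, most of which should behave alike in these otherwise identical strains.
4. Average the three replicates for each strain and report their spread.
5. Divide each mean by that of a chosen reference promoter and sort the results. Treat promoters as unresolved when their difference is small compared with replicate variation.

She does not need the ChIP data to adjust these values. They can provide a separate check, although agreement need not be perfect, because ChIP also counts polymerases that are bound but inactive.

Her report should describe the values as relative nascent transcription of this reporter in glucose. Reading them as rates assumes equal elongation speed across strains, and a double-stranded probe will also pick up any antisense transcription.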